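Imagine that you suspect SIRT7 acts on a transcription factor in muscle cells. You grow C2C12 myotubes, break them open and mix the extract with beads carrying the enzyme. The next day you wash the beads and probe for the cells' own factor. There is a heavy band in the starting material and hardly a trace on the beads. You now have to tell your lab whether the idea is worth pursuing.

Keep the idea for now, because you may have offered the enzyme its product. Sirtuins were removing acyl groups right up to harvest, and the stripped protein can blot beautifully while binding badly. No lysis inhibitor undoes that. Intervene while the cells are alive, starting with 10 mM nicotinamide for 24 hours, and keep untreated dishes alongside. Then compare the fraction of input captured from each. The precedent is slim, so confirm that your factor's acylation actually rises. Improved capture points toward a substrate, and directly demonstrating deacylation settles it.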